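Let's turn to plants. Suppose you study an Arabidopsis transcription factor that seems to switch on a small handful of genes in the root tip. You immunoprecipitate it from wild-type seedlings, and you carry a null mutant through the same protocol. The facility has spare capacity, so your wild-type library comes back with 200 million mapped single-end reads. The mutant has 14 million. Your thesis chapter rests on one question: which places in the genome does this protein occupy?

Look at those two numbers before you touch the keyboard. You might trust MACS2 to even them out, since it scales the larger library down. But scaling a deep library and drawing a smaller sample from it can give different answers. For a factor with few sites, using everything may leave you with only about half the peaks. The reason isn't settled. Perhaps removing duplicates puts a ceiling on sharp peaks while the background goes on rising.

So first, get your fragment length, L, from strand cross-correlation. Then comes the move I want you to remember: draw five random subsets at about the mutant's depth, or up to one and a half times it. Twenty million over two hundred million is a tenth, so run `samtools view -b -s 1.1`, changing the seed before the decimal point each time. Do that before you remove duplicates.

Call each subset against the mutant at a q-value of 0.05. Call the entire library too. The evidence here is thin, resting on one factor and old software, and this is how you check it yourself. If the entire library gives fewer peaks, don't build your list from it.

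Now, is your short list complete? Call the subsets again with `-p 0.001 --scale-to large --nomodel --extsize L`. Expect hundreds of candidates, mostly junk. Put every pair of lists through irreproducible discovery rate analysis and keep whatever consistently passes 0.01. If that matches your strict subset calls, your cutoff probably wasn't the limitation. If it doesn't, try other depths and look for a list that holds steady.

Next, inspect both tracks around related root genes, and report anything you add by eye separately. Don't panic if under 1% of reads fall in peaks, because that's normal with so few sites. Finally, grow new seedlings and confirm by ChIP-qPCR against the mutant. Five subsets of one library all share its flaws.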